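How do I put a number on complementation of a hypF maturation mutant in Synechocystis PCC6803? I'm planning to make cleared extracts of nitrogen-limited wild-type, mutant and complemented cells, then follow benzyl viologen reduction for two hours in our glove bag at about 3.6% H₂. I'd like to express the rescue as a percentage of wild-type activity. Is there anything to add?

Yes, add two preparation steps, or net reduction will quit about 30 minutes in, even with no air contact. Desalt all three extracts into anoxic buffer, then supplement them with 2.5 mM reduced glutathione. You'll get roughly double the top rate, and the reaction will run through your whole window.

Stay strict about oxygen. Seconds of air wipe out around 90% of the starting rate, and glutathione wins back only some of it, slowly, so full rescue could look poor. Redo exposed samples, and report each maximal slope per milligram as a percentage of the wild type's.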